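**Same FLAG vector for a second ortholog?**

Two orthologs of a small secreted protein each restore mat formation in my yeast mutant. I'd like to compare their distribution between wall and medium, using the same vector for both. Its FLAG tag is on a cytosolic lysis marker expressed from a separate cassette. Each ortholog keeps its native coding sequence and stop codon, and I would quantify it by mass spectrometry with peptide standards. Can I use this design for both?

Yes. Copying a design becomes risky when a tag is fused to the small secreted protein itself, because it can spare one fungal ortholog and inactivate another without changing its compartment. Your FLAG is on a separate protein. The orthologs you will measure are the unmodified proteins that restore mat formation, so there is no attached tag to disturb them or be clipped off. Use the same vector for both, separate wall from medium, and compare their distributions by mass spectrometry as planned.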